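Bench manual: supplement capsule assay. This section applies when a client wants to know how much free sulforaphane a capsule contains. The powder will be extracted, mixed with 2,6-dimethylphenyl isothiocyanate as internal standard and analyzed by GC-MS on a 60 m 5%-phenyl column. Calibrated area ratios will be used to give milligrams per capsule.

1. Raise the oven from 70 °C at 10 °C/min, then stay at 150 °C for 60 minutes, or longer if needed for complete elution. This matters most. An ordinary ramp degrades sulforaphane to 3-butenyl isothiocyanate on the column, and a cool inlet and transfer line do not rescue the signal.
2. Choose a 20:1 split and a 225 °C inlet, which should keep inlet breakdown below 1%.
3. Leave the transfer line at 250–290 °C, a workable range.
4. Inspect m/z 113, where the product appears as a broad hump preceding sulforaphane.

Is the hold sure to work? It removes the hump with standards, whether or not active sites or contamination play a part in the breakdown. That knowledge comes from one instrument, and the gain for capsule extracts is not established. To see whether it helps here, inject a working-level standard with internal standard in triplicate under each oven program, changing nothing else. Allow the faster ramp only if neither gives a hump and the area ratios agree within repeatability. Otherwise, assay every capsule with the hold.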